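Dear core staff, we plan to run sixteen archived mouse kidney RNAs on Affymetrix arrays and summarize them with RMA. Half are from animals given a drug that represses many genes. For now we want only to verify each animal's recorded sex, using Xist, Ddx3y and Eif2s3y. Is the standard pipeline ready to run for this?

Yes, although the drug gave us a moment's pause. Normalization that makes samples look alike probably displaces unchanged genes when the real changes run mostly one way. RMA values can therefore carry a skew that varies with intensity, and in a search for subtle drug effects it could generate most of the hits.

Your arrays may well have that skew, but you are asking about transcripts that are either plainly present or at background. Females express Xist strongly and lack the two Y-linked genes, while males show the opposite expression pattern. A modest bend in the intensity scale cannot turn one pattern into the other. Send the samples, and we will run ordinary RMA and report the three markers for each.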